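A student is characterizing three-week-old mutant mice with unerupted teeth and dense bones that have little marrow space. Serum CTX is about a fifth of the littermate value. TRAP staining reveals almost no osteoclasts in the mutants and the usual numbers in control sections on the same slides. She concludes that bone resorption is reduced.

**When can CTX misrepresent resorption in a dense skeleton?**

It can mislead when osteoclasts are abundant but ineffective. The marker may then exceed normal, and the cells need a direct resorption test.

**Does that apply to her mice?**

No, they have almost no osteoclasts, so there is no large, poorly working population to raise the signal. Low CTX agrees with the histology and the excess bone.

**How should she proceed?**

She should report reduced resorption as planned, then investigate why osteoclasts fail to develop or survive.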